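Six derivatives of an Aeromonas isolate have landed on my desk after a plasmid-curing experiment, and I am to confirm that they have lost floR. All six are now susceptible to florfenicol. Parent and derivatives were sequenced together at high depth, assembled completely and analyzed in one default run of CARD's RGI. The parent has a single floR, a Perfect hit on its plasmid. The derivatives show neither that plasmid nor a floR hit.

Can I take the missing hits at face value? Default RGI output misleads when a genome carries a variant that differs enough from CARD's reference to slip under the bitscore cutoff. That can happen to a full-length floR at 99% identity, which is then labeled Loose and left out. With unfamiliar field isolates, I would include Loose hits, assess identity and coverage, and get a second opinion from ResFinder before reporting a negative.

But the parent's hit is Perfect. The only floR these derivatives could have inherited encodes exactly the reference protein, and this very run shows that the pipeline reports it. A retained copy would have appeared just as clearly, even if it had moved into the chromosome. There is no divergent variant here for the cutoff to hide.

The ordinary reading therefore holds, and it agrees with the missing plasmid and the susceptibility results. I will record floR as present in the parent and not detected in the six derivatives, give the RGI and CARD versions, and report the curing as successful.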